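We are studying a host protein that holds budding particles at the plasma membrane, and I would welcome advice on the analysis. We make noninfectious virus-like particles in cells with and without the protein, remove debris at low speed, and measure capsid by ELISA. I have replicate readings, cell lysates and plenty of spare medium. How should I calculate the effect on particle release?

Base the calculation on pelleted antigen. Your ELISA counts free capsid along with particles, and when release is restricted, the free form may make up most of the signal. A difference of five- to eightfold in medium can therefore hide one of roughly twenty- to fortyfold in particles. Experience differs between laboratories, so use your spare medium to find out whether this applies.

1. Keep an input aliquot from each condition, and centrifuge equal volumes at 23,000 g for three hours.
2. Measure input, pellet and remaining liquid, multiplying each concentration by its volume. The fractions should total the input, since a lost pellet mimics stronger restriction.
3. Work out the share of input antigen that pellets in each condition. Your original ratio is adequate if those shares are similar.
4. Divide permissive by restricted pellet antigen, after normalizing to lysate Gag.
5. Verify the ratio by immunoblotting serial dilutions of the permissive pellet beside the restricted one, watching for altered Gag processing.

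Until then, describe your result as a change in supernatant antigen that probably sets a lower limit on the particle effect.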